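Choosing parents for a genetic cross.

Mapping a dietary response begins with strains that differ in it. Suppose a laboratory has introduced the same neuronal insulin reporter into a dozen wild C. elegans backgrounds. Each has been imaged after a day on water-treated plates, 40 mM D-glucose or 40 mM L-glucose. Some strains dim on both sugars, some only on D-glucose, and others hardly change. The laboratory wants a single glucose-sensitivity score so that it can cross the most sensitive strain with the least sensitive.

A cross maps whatever the score measures. The tempting score here is the D-glucose mean minus the L-glucose mean, on the reasoning that this removes osmolarity. Yet L-glucose, though unmetabolized, has the same chemical reactivity and can elicit a glucose response too. A strain that responds strongly to both sugars then scores zero and may be chosen as the insensitive parent. The existing images cannot reveal whether such a strain is sensitive to glucose or to osmolarity.

Before ranking the strains, therefore, measure them again with equimolar sorbitol included.

First, prepare water (W), sorbitol (S), L-glucose (L) and D-glucose (D) plates side by side. Apply 400 µL of water or a 1 M solution to 10 mL of agar, allow a day for drying, and seed. Treat L4 animals for 24 hours to limit developmental differences, and replicate across independent batches.

Second, use D − S as each strain's nonosmotic glucose score, with a confidence interval. If effects are additive, it consists of two parts:

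D − S = (L − S) + (D − L).

The first part is common to both forms of glucose. The second probably reflects metabolism or stereospecific recognition, and it is all that the tempting score retained. Record S − W separately as osmotic sensitivity.

Third, classify the strains that dimmed on both sugars. Those that dim equally on sorbitol are probably responding to osmolarity. Those in which each sugar gives a clearly lower signal than sorbitol count as glucose sensitive, even when D and L are identical.

Fourth, choose parents with well-separated scores and note which part accounts for their difference. Retest them under all four conditions on killed bacteria, since live food can break down sorbitol as well as D-glucose. Where sorbitol is hard to interpret, bring in an osmolyte from another chemical class.

The score presumes comparable osmotic loads and does not reveal a mechanism. Little is known about how L-glucose responses vary among strains, so estimate L − S in every background.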